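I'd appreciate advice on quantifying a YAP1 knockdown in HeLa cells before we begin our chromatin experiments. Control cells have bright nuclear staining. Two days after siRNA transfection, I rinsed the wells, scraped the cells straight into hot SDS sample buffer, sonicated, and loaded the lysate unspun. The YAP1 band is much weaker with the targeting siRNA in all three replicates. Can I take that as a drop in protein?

Yes. YAP1 washout matters when extraction separates soluble material from nuclei or chromatin. You loaded whole lysate, so both pools reached the gel.

Measure unsaturated bands, divide each by its lane's total-protein stain, and express the result relative to the matched control. No crosslinker is needed.

For later localization work, use ordinary fractionation and verify it by immunofluorescence, since leakage differs from lab to lab. Save DSP crosslinking before lysis for harsh chromatin washes, or for YAP1 that looks nuclear but turns up in the soluble fraction.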